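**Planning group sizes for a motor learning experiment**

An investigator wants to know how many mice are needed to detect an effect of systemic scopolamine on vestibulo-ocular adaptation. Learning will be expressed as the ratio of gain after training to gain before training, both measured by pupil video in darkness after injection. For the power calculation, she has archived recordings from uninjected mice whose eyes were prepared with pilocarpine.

The variance must come from a preparation that will work in both groups. Pilocarpine alone is reportedly inadequate under scopolamine, which blocks its receptors on the iris sphincter. Adding animals cannot compensate for pupils too dilated to track.

First, therefore, pair pilocarpine with brimonidine 0.2%/timolol 0.5% in every group and session. Brimonidine diminishes the noradrenergic input to the dilator, while uniform treatment keeps the drops from masquerading as a learning effect.

No schedule is validated, so run a pilot. Try 1–2 μL of the mixture at injection, followed after five minutes by 1–2 μL of 1–2% pilocarpine, wicking after each. Wait about 15 minutes, and fit training and testing within 90 minutes of injection. Find the lowest dose that preserves tracking in darkness, adjust calibration for pupil size, and check saline animals for sedation or cooling against pilocarpine alone.

Then estimate the standard deviation, s, of the learning ratio under this regimen. Detecting a difference d with 80% power at a two-sided 5% level takes approximately 16s²/d² mice per group.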